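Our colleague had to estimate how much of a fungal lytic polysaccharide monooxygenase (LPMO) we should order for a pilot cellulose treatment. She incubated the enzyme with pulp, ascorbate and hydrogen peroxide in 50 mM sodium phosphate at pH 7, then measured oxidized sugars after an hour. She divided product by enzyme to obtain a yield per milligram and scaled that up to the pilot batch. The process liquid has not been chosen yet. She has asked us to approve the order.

Hold the order, because her yield may partly reflect the buffer. In some LPMOs, phosphate slows copper reduction about tenfold and hastens inactivation. She should compare phosphate with MOPS at matched pH and temperature, recording full progress curves and reporting initial rate and total turnover separately. If fresh enzyme restarts a stalled curve with peroxide remaining, the original enzyme was inactivated. She should also lower ascorbate and pulp separately, since slow reduction costs product only when re-reduction becomes limiting. Susceptibility varies, so base the order on measured turnover in the eventual process liquid, without any blanket correction.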